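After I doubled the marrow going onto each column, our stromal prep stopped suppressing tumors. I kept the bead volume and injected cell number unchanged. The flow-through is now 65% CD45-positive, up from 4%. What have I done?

You've almost certainly overloaded the depletion, so leukocytes are passing through with your stroma. The CD45-negative fraction fell from 96% to 35%, which means the same injected number now delivers at most about a third of the previous stromal dose. That alone could explain the lost suppression, and the added myeloid cells may also help the tumors grow.

The likeliest cause is too few beads, since you halved the amount per cell. The other is exceeding the column's capacity, which matters because most nucleated marrow cells are CD45-positive and must be retained. You may have done both.

To tell them apart, pass some of the bad flow-through over a fresh column without adding beads, keeping the load within capacity. If it cleans up, the cells were labeled and the column was full. If it only cleans up after relabeling, beads were limiting.

For the next prep, go back to the original load per column and use two columns, scaling beads and labeling volume with the cell count. With Miltenyi reagents, the usual recipe is 10 µL of mouse CD45 beads plus 90 µL of buffer per ten million cells, for 15 minutes in the fridge, but check your datasheet. LS and LD columns both hold about 100 million labeled cells, and LD gives more stringent depletion. Filter through a 30 to 40 µm mesh, use cold, degassed buffer and let it run by gravity.

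Check purity before injecting, with a cutoff of around 5% CD45-positive, and run a second column if it fails. Add a viability dye and Ter119, if this is mouse marrow, because erythroid cells also count as CD45-negative. Don't compensate by injecting more of the contaminated prep, as that adds still more leukocytes.

Treat the affected cohorts as failed preps rather than evidence against suppression. If purity recovers but activity doesn't, compare stromal viability and processing time with your earlier runs, since larger harvests leave cells waiting longer.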